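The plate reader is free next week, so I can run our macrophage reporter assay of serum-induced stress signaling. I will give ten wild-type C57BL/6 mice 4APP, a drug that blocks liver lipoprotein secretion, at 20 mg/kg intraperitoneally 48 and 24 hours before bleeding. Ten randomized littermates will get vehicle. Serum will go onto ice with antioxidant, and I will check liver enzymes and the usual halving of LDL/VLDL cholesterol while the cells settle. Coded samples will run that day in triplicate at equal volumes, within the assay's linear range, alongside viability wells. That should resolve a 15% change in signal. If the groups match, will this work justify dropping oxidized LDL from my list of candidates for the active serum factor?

Matching signals would count against oxidized LDL only if the two sets of sera actually contained different amounts of it. 4APP reduces the liver's output of lipoproteins, and the cholesterol check will confirm that the bulk pool has shrunk. Oxidized LDL, however, is a tiny fraction of that pool. Its concentration depends on oxidant exposure, particle residence time and scavenger clearance, as well as supply. If oxidation is the limiting step, half the usual LDL still provides ample substrate. The remaining particles may also be older or poorer in antioxidants. A rise in the oxidized share from, say, 1% to 2% would cancel the depletion entirely while cholesterol halved as expected.

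After bleeding, further oxidation in the tube could blur a real difference. Ice, antioxidant and same-day testing make that unlikely to matter. Residual drug or products of liver injury could also enter the wells with the serum and add stress signal that masks a fall. The enzyme and viability checks would catch gross toxicity, and subtler effects would have to offset the loss closely, so this is a lesser concern.

Sensitivity looks adequate for a major contributor. With equal volumes and a linear response, halving a factor responsible for 30% of the signal gives the detectable 15% change. But if oxidized LDL falls by only a tenth, the signal drops by at most 10%, even if it is the sole active factor. The meaning of a match therefore rests on a quantity that the plan does not measure.

As designed, the work would not justify dropping oxidized LDL. Whether 4APP will lower it is uncertain, but it is clear that cholesterol alone cannot show this. Oxidized LDL should be measured directly, per volume of serum, in the same coded samples, using an assay valid for mice. If it falls by about half and signaling still matches, it can reasonably be set aside as the main factor. Otherwise it stays on the list.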